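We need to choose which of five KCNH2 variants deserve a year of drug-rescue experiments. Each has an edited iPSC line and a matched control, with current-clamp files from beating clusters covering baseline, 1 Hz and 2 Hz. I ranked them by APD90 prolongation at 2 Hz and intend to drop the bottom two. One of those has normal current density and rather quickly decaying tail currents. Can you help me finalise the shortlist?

Those quickly decaying tails suggest faster deactivation, whose effect your ranking could miss. With less outward current late in diastole, clusters fire from a more depolarised level. Paced beats probably begin too soon for this to matter, making an affected line look normal.

Rebuild the ranking before dropping anything. Use baseline stretches recorded without holding current, averaging ten or more stable beats in a row. Compare each variant with its control for APD90, APD20, take-off potential and upstroke velocity. Where the longer-APD line beats more slowly, restrict the comparison to shared cycle lengths.

Repeat at 1 Hz, correcting for both endpoints and labelling this reanalysis exploratory. Count the clusters lost at 2 Hz, because that rate preferentially excludes long action potentials and could demote your strongest candidates.

Keep variants with convincing prolongation in either mode, and assess rescue in the mode that reveals it, pacing at 1 Hz or slower. Nobody knows how large the concealment generally is, so confirm borderline choices in a fresh differentiation.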